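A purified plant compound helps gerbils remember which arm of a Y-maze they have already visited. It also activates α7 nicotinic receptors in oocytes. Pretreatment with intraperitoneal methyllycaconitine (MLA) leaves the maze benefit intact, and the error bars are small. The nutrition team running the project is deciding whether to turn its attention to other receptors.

**1. Can the team rule out α7?**

It cannot, however precise the scores. MLA penetrates the brain poorly, and in mice 10 mg/kg may occupy under a fifth of the receptors. Competitive occupancy f multiplies the required agonist concentration by 1/(1 − f), giving only about 1.2-fold at that level.

**2. How should it select a better blocker?**

Measured brain occupancy should decide. NS-6740 can nearly saturate mouse receptors, but the evidence is slim and findings vary across laboratories, so gerbils need their own check. Dose about four separate animals per level, using the maze route and timing. Incubate forebrain homogenate for five minutes at 4°C with 0.5–1 nM tritiated A-585539, filter, and subtract binding that survives excess MLA. Occupancy is the percentage fall in specific binding from vehicle, provided it is stable across incubation times.

**3. What would count against α7?**

A low effective dose would have to keep working despite verified, nearly complete occupancy. The blocker must also inhibit the compound's α7 currents, block a reference agonist, and leave baseline memory and exploration alone.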